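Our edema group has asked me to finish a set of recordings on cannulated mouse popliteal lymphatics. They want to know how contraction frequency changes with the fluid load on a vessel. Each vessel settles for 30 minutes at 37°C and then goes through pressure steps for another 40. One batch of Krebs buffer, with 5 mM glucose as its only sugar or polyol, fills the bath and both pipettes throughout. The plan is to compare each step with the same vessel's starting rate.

I'll run the pressure steps as written and use each vessel as its own reference. The only thing that gave me pause was whether the bath could slow the rhythm during a session this long.

That worry belongs to experiments that set osmolarity with a sugar alcohol. Sorbitol lowers frequency in rat diaphragm lymphatics even when osmolarity is unchanged, so varying it changes two things at once. Mannitol is the better choice there, but only for about 20 minutes, including any settling time spent in it. Glucose in the low twenties of millimolar can also suppress popliteal vessels like mine.

My buffer contains no sugar alcohol, its glucose is already 5 mM, and its composition never changes. I therefore have no substitution to validate and no mannitol exposure to limit.

I'll keep the full settling period, count contractions once each step has steadied, and return to the starting pressure at the end as my usual check for rundown. Then I'll plot frequency against pressure and read it as a pressure response.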